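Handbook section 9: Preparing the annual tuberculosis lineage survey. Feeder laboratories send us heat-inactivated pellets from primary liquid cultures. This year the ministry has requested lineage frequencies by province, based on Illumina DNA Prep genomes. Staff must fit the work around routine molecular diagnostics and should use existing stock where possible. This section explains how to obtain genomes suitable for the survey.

1. Pilot GenoLyse on individual cultures, including low-yield ones, because supporting evidence is slim. Although alkali denatures DNA, its purified extracts can rival CTAB for tagmentation libraries.
2. Never swap lysis reagents untested. Xpert buffer gives failed libraries even when yields look high.
3. Saline-wash and DNase-treat pellets so that fewer reads are wasted on foreign DNA.
4. Lyse as the kit directs, but heat for ten minutes at 95°C. Remove debris at 21,000 × g for ten minutes.
5. To concentrate the DNA, hold 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol at −20°C for one hour. Centrifuge for ten minutes at 4°C.
6. Remove salts with 70% ethanol, dry, and resuspend in 20 µL of water. Finish with AMPure XP beads at 1:1, since crude lysate is unvalidated.
7. Amplify a mycobacterial target near 600 bp, because this reveals failures that yield conceals.
8. Check library concentration, fragment size, mapping and depth before assigning lineages, because PCR success is no guarantee.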